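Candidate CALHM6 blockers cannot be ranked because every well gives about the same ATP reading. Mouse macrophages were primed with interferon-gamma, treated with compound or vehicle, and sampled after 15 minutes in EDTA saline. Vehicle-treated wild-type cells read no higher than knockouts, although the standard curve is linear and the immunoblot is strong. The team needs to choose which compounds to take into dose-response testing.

Flat plates like these arise when a CALHM1-style calcium withdrawal is applied to CALHM6. The treatment evokes no detectable CALHM6-dependent release, most likely because the protein has yet to move from the cell interior to the surface. The compounds had no signal to block, so these readings cannot rank them.

Establish a genotype difference first. Put equal numbers of resting cells in regular medium containing calcium, and add poly(I:C) at 50 µg/ml, LPS at 100 ng/ml and the ATP breakdown inhibitor ARL 67156 at 1 mM. Leave all three on for three hours at 37°C, then assay that same medium. Include wells of both genotypes given ARL 67156 without stimuli.

The usable window is (stimulated − unstimulated wild type) − (stimulated − unstimulated knockout). Expect nanomolar amounts, and confirm that the window reproduces, since the procedure is not widely validated. Then retest the compounds and rank them by how much they shrink it relative to vehicle. Check LDH and spiked ATP recovery for each, because toxicity or luciferase interference would distort the order.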